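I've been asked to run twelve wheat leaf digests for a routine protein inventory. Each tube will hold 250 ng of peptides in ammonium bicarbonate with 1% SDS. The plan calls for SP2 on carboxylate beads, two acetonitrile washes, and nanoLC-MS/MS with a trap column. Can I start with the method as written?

What catches my eye is an ingredient that the detector dislikes, with just one clean-up between them. If enough gets across, signals sink and real components go unreported. That is probably why 1% SDS costs a 10 ng digest about three quarters of its identifications. At that scale I'd use 0.01–0.1% mixed-length polyethylene glycol instead, which can leave one better off than with unprocessed digest.

But the damage requires more SDS than SP2 can deal with at the given peptide load. These tubes hold 250 ng, where it clears even 5%, and where SDS actually reduces losses. My 1% is comfortably inside that range, with the same sort of plant digest and a trap in place.

I'll run it as written: bind in 95% acetonitrile, wash twice with 500 µL of acetonitrile, and elute twice with 54 µL of 2% acetonitrile.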